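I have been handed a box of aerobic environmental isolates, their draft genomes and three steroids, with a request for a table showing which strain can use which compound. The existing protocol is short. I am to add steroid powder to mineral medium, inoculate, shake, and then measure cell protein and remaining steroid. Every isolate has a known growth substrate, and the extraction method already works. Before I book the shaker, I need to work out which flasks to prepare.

What would a flask without growth tell me? The strain might lack the enzymes, or it might need the steroid delivered differently. Powder alone cannot separate those explanations. Neither can one carrier added to everything, because some strain–steroid pairs need methyl-β-cyclodextrin and others need tyloxapol. I cannot choose from water solubility or from a strain's growth on another steroid.

So each pair gets three conditions: no carrier, methyl-β-cyclodextrin and tyloxapol. If shaker space runs out, I can begin with one, provided every negative then goes through the other two. I will keep pairs for which the genome shows no dedicated gene cluster, since those can still be positive.

First I will check carrier tolerance on each strain's known substrate. My starting ranges are 0.5–1 mM steroid with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol.

Each condition needs an inoculated flask without steroid and an uninoculated flask with it. Net growth is protein with steroid minus protein without it. The fraction removed is 1 − (steroid in culture ÷ steroid in uninoculated control). I will extract whole cultures, so that undissolved steroid is counted, and look for metabolites too.

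Anything still negative goes through all three conditions again with an extra substrate that the strain grows on, because some removal happens only when cells have other food.

My table will separate growth on steroid alone, complete removal without demonstrated growth on it, and transformation to accumulating metabolites, with the conditions beside each entry. Sole-carbon use requires net growth and removal together without extra substrate, and one reproducibly positive condition is enough. Negatives will read "not detected under the conditions tried."

The evidence for carrier needs comes from few strains, all actinobacteria on cholesterol or testosterone, so only my own flasks will show how much it matters here. No carrier will make up for a missing enzyme.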